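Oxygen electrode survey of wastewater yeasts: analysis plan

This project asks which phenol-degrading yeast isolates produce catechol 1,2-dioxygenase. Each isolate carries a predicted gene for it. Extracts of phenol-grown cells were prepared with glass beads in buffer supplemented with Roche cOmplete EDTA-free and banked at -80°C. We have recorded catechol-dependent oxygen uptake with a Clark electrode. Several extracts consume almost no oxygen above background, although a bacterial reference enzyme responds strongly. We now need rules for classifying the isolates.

Retest every weak isolate using newly made, unfrozen extract without protease inhibitors before classifying it. The cOmplete EDTA-free cocktail can reduce a yeast enzyme's activity to less than a tenth, and freezing can eliminate it. Both act on the enzyme, so an electrode is misled just as a spectrophotometer would be. The bacterial reference may have a different sensitivity and cannot validate the buffer.

1. Divide freshly harvested cells, and break them cold at pH 7.5 with or without cocktail, leaving out EDTA.
2. Measure uptake promptly, subtract the extract-only and catechol-only rates, and normalize to total protein.
3. Expose some inhibitor-free extract to cocktail at the original concentration for the original time, and measure again.
4. Attribute the earlier negative to interference if omission restores uptake and addition suppresses it. Confirm muconate formation at 260 nm before scoring the isolate positive, since oxygen uptake does not identify the product.

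These hazards are established for just one yeast enzyme, so the paired extracts will decide each case. Iron loading and annotation will be questioned only for persistent negatives.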